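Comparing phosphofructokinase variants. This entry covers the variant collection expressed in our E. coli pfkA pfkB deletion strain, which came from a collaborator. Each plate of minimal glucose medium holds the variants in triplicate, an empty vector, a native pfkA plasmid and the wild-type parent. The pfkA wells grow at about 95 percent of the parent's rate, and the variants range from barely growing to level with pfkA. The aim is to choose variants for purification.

1. Read the controls first. Background defects in an inherited knockout can make unequal enzymes tie, but then even the native gene leaves growth far below wild type. Ours restores nearly full growth, so keep this host.

2. Fit ln(OD) against time over the exponential phase, because lag and saturation distort the rate.

3. Divide each variant's mean slope by that of pfkA and rank directly, since this strain separates strong from weak enzymes.

4. Purify the leaders, including any tied within replicate error, because growth cannot order those.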